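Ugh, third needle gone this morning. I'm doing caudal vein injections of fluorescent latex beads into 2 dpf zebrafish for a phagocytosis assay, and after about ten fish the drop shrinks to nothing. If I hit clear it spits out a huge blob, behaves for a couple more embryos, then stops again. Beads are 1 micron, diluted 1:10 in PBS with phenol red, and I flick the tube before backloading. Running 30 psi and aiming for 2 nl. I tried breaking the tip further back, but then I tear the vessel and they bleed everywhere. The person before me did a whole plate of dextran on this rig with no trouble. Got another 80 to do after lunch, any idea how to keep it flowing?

Your beads are almost certainly clumping and settling into the tip. Dextran is dissolved, so it wouldn't do this, and flicking won't break up bead aggregates. Over lunch:

- Make a fresh dilution. Pellet the beads (about 10,000 g for 5 minutes) and resuspend at 1:20 in PBS with phenol red and 2% PVP40 to reduce sticking. Alternatively, use 0.5 to 1% BSA. Coating and dilution can affect uptake, so analyse this morning's fish separately.
- Bath sonicate for 5 minutes, or vortex hard for a minute or two. Give it a two-second spin to drop the clumps and load from the top.
- Load only 2 to 3 µl into a fresh needle with an angled opening of about 5 to 10 µm.
- Line up the embryos before loading, keep the tip submerged between fish, and use just enough back pressure to stop medium creeping in.

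If the drop shrinks, clear away from the fish and recheck it in oil (2 nl is about 156 µm across). Swap needles at the second clog, and have five or six spares pulled.

Still blocking? Look at a drop on a slide. If you see clumps, pass it through a 5 µm filter or dilute in water, since salt promotes aggregation. If the beads are single, suspect tissue plugging the tip and enter at a shallower angle.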